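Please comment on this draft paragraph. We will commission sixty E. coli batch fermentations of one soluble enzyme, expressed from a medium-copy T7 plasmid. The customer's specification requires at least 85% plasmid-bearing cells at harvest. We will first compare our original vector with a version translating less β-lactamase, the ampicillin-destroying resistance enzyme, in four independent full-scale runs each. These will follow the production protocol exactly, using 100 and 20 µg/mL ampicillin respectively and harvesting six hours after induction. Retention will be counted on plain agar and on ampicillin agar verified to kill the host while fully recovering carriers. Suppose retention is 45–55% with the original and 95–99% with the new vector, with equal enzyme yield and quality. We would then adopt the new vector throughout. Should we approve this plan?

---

Your proposal pairs less antibiotic with better retention, so I first checked whether that makes physical sense. A dense culture rich in β-lactamase can destroy 100 µg/mL ampicillin within minutes, after which plasmid-free cells outgrow the burdened producers. An advantage of four or five doublings turns a 5% minority into about half the population. Making less β-lactamase could prolong selection and reduce that burden, so your supposed result is plausible.

The lower dose might still run out, or might harm carriers with weakened resistance. Either would matter if you were extrapolating from flasks or a shorter induction. However, these trials use the production scale, protocol and six-hour harvest, so any such effects are already included in the retention, yield and quality you measure.

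Could the count mislead? Weakly resistant carriers might fail on selective agar, or plasmid-free cells might survive there, but you have verified the plates against both. Induced T7 cells can also lose the ability to form colonies on either agar. That would tend to undercount carriers, so it is a poor explanation for a falsely high result.

Changing the vector and dose together prevents you from crediting either alone, but you are choosing between two complete processes and do not need to separate them. Nor does equal yield remove the benefit, because retention is itself the customer's requirement, and the original process misses it by at least thirty points.

That leaves whether four runs can support sixty. Values of 95–99% suggest a mean near 97% and a standard deviation around two points. Allowing for the small sample, a rough prediction interval for another run reaches down to about 90%, still above 85%. Four runs cannot exclude a rare failed batch, but nothing here points to one.

I would approve the plan as written, with high confidence. If the comparison gives those results, adopt the new vector with 20 µg/mL ampicillin, exactly as tested, for all sixty fermentations.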